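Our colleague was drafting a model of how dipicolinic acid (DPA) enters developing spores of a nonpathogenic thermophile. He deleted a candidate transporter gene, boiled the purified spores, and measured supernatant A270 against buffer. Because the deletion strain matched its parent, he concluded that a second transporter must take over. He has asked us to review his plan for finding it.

The search is premature, because he has not shown that these spores contain DPA. Other compounds can give DPA-deficient spores a high A270 before they are ever heated, although nobody has checked this organism. He should divide each preparation equally, boil one portion for an hour, leave the other at 37°C, and compare the cleared liquids. The increase on boiling estimates DPA release. He should then verify both portions by terbium fluorescence, trusting that result if added DPA is recovered. If the spores lack DPA, there may be no backup transporter to find.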